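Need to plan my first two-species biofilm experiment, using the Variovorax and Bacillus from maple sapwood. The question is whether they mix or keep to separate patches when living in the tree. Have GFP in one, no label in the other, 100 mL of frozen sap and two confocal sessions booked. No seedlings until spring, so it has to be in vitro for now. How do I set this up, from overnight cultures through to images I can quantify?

I'd grow them on thin, sterile maple sapwood slices in sap, since wood structure could decide who settles where. Use glass-bottomed dishes if you can't get wood, but check attachment before your first session, because xylem bacteria can grow in sap yet form little biofilm on bare glass. If coverage is sparse, try a carboxymethyl cellulose-dopamine coating to mimic the vessel wall, allowing about a week to make it. It may not suit both strains, so test each on coated and bare glass.

Filter-sterilise the sap and check that each strain grows in it. Grow separate starters in R2A broth at 25°C, allowing Variovorax up to two days. Wash, resuspend in sap at OD600 0.01 and mix equally, plating to establish the actual ratio. In 24-well plates, give each longitudinal slice 1 mL. Run the mixture and both monocultures from three independent starters, plus uninoculated wood. Replacing half the sap daily for three days uses about 25 mL per run.

Counterstain with about 5 µM SYTO 62 for 20 minutes. Both species take it up, so score GFP-positive cells as tagged and red-only cells as the partner. The tagged monoculture reveals how many dim cells you'd misclassify, and blank wood shows autofluorescence.

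Use session one to settle staining, settings and timing, and session two for a fresh, replicated run. Image slices face down, scanning sequentially with a 40x or 63x water objective, and collect five randomly positioned stacks each.

In BiofilmQ or daime, measure biovolumes and cross-correlation against distance. Normalised pair correlation below one at short range suggests segregation, and above one suggests association. Confirm the pattern in seedlings in spring.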